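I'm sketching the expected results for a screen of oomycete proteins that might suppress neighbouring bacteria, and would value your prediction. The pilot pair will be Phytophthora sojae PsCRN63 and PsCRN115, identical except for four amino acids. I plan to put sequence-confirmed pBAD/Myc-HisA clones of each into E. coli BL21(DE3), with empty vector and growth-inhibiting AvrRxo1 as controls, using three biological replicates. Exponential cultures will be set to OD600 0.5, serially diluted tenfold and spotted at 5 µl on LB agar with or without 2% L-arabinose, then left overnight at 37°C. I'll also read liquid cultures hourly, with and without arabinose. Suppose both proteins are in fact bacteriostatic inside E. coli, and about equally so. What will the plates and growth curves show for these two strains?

I'll start with what each readout measures. A spot becomes visible only after many divisions, so sustained arrest should be obvious, although the densest spots may leave a film. OD600 measures light scattering, which can keep rising while protein accumulates or nondividing cells elongate. Liquid cultures induced at 0.5 could therefore understate the effect, and I'd start them near 0.05.

Could arabinose itself imitate inhibition? BL21(DE3) can metabolize it, and 2% sugar can acidify LB and alter colony size or final density. But if neither protein were inhibitory, both strains would still form colonies at about the same dilutions as the induced empty vector and follow its curve. Acidification requires substantial growth first, so it is unlikely to mimic early arrest, and that control accounts for it.

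Could consumption of the inducer hide inhibition instead? The cells would have to remove nearly all of roughly 130 mM arabinose. A small, arrested population won't do that, so I expect induction to hold.

Given that both proteins are about equally bacteriostatic, I predict that the PsCRN63 and PsCRN115 strains will look alike. Without arabinose, pBAD expression should be low enough for both to grow much like the empty vector. With arabinose, both should give faint spots and absent or tiny colonies at dilutions where the empty vector grows well. Their liquid curves should rise briefly, then slow or flatten well below the induced empty vector, qualitatively like AvrRxo1, though not necessarily to the same degree. Killing without lysis could look the same, so calling the effect bacteriostatic would require showing that viable counts stay roughly steady when induced cells are washed and plated without arabinose.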